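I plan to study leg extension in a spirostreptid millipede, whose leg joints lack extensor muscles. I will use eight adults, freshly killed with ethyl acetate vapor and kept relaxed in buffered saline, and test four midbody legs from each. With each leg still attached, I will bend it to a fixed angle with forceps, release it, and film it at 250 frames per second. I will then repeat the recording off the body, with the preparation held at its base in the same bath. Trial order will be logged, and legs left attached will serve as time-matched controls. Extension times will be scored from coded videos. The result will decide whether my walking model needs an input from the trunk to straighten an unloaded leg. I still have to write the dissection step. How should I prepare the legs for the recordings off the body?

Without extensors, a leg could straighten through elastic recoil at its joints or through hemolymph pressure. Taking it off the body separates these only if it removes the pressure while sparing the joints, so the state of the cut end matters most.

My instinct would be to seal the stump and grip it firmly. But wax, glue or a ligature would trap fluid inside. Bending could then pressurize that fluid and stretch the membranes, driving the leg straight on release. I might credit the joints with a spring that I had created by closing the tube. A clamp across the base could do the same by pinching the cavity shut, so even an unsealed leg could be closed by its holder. Even with no seal or clamp, a narrow coxa might hold enough hemolymph for bending to pressurize the leg. Would that mislead me? It would if I meant to claim that the joints are elastic, and I would then need to open the leg further and test isolated joints. But my model asks only whether the trunk must supply anything. Pressure retained by the leg's own anatomy is as local as a spring in its cuticle, so either mechanism gives the same answer. I need only preserve the leg as it is, without adding a seal of my own.

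I will cut each leg off whole at the body wall under saline, with its coxa intact, hold it without pinching the base shut, and film it promptly in its original orientation. If it straightens about as fast as it did while attached, and the time-matched controls are steady, the model needs no trunk input to extend an unloaded leg.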